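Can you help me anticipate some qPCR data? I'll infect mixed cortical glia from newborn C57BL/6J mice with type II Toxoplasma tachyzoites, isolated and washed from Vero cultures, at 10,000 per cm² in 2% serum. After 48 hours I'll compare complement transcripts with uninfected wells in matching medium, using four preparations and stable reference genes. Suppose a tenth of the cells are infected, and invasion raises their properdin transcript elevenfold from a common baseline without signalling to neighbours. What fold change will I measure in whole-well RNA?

Whole-well RNA averages the infected and uninfected cells. With a common baseline and similar reference RNA per cell, the uninfected 90% contribute 0.9 and the infected 10% contribute 0.1 × 11, or 1.1, giving 2.0 in total.

If that prediction failed despite stable references and clean uninfected wells, the likeliest unseen step would be adding the inoculum. Matching medium does not reproduce Vero debris or soluble parasite material, which could reach every cell. Raising the uninfected majority by 10% would give only about 2.1-fold, whereas reaching threefold would require their expression to roughly double. That is unlikely from a washed preparation at this modest dose, provided the Vero stock is free of mycoplasma. A mock preparation from uninfected Vero cells would check the host-derived part, but there is no particular reason to expect it to change the result.

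Parasite RNA could also dilute the mouse RNA by 48 hours. This delays the target and mouse-specific references together, so it cancels on normalisation. Any cell loss would matter through the fraction still infected at harvest, which is taken here as the stated tenth.

The expected measurement is therefore about a twofold increase in properdin transcript, equivalent to a ΔΔCt of about −1 with efficient primers. The elevenfold response within infected cells is diluted by their unchanged neighbours.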